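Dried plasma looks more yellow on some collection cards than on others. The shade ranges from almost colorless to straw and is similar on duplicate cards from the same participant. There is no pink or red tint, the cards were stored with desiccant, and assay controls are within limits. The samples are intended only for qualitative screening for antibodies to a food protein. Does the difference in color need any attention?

No, the color difference needs no attention, and you can go ahead with the screening. Almost colorless to straw is the normal range for dried plasma. It mostly reflects differences between people in bilirubin and dietary carotenoids, along with how much plasma soaked into a given area.

Matching shades on duplicate cards fit that explanation, and the absence of pink or red argues against appreciable hemolysis. Ordinary amounts of these yellow pigments should not affect a qualitative antibody test, and antibodies generally keep well when stored dry.

Use your usual extraction and cutoff for all the cards. On the palest ones, the plasma boundary can be hard to see, so hold the card up to the light before punching to make sure you sample a fully wetted area.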